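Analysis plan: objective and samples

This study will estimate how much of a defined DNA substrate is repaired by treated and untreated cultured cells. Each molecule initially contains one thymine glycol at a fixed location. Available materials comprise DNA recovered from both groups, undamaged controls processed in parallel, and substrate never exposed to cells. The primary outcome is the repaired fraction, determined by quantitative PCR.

The discriminating primer will overlap the lesion, placing its penultimate A opposite thymine glycol and its 3′ terminus one base further on (+1). All reactions will use non-proofreading Taq. We anticipate a separation of approximately five to six cycles between damaged and intact templates. Primers that stop earlier allow more background because the lesion is only a partial block. Proofreading polymerases are excluded because they leave about one cycle.

Because support for +1 is limited to one sequence context, termini from −1 through +2 will first be screened on pure templates. The largest separation retaining efficient control amplification will fix the design. We will also confirm that the complementary strand does not amplify and that known mixtures resolve the expected repair range.

ΔCt will be the test Ct minus that of a lesion-free reference on the same molecule. Subtracting the undamaged control's ΔCt gives ΔΔCt. Provided doubling is near perfect, the outcome will be (2^(−ΔΔCt) − b)/(1 − b), with b equal to 2^(−ΔΔCt) for unexposed damaged substrate. Groups will be compared within passage, and conclusions will be restricted to recovered synthetic DNA.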